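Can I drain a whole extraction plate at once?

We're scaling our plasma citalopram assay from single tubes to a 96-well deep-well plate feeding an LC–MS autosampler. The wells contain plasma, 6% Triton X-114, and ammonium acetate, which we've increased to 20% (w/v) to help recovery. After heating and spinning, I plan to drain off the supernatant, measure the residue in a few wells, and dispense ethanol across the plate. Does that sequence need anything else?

Best answer: It may need a second removal step. That much acetate can leave the Triton phase resting on one aqueous layer and covered by another. Draining leaves the buried layer in place, making your extracts saltier, weaker, and apparently bigger.

Wells are hard to see into, so run the identical plasma mixture in a clear tube, then confirm in a trial well. Wherever three layers form, remove the upper liquid, put a microsyringe needle on the well floor, and slowly aspirate the lower liquid. Measure volumes and dispense ethanol only after that.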